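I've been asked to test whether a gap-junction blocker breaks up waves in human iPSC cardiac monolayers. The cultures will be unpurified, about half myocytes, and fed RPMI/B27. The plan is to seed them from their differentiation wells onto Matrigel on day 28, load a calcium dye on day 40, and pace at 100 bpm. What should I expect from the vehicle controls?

Recording day is tightly specified, but the cells first spend four weeks in their wells, as though waiting were neutral. A holding period can change an organism in ways that persist into the measurement. Arabidopsis seedlings left extra days in assay wells go on to show weaker, later daily rhythms, and nobody knows whether age or confinement is responsible.

That only tells me where to look. The particular fact about unpurified cardiac cultures is that, when dissociated after roughly day 20, they tend to settle into poorly connected clusters. This too is unexplained, and twelve days of recovery is unlikely to repair it. I therefore expect slow conduction, missed beats and broken waves with vehicle alone, leaving little intact conduction for the blocker to disrupt.

Day 40 can stay, because age at dissociation is a separate choice. I'll replate every group on day 15, within the day 12-18 window, and age the sheets in place for 25 days, comfortably above the minimum of 10. Before dosing, I'll require 1:1 capture and continuous wavefronts at both 60 and 100 bpm.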